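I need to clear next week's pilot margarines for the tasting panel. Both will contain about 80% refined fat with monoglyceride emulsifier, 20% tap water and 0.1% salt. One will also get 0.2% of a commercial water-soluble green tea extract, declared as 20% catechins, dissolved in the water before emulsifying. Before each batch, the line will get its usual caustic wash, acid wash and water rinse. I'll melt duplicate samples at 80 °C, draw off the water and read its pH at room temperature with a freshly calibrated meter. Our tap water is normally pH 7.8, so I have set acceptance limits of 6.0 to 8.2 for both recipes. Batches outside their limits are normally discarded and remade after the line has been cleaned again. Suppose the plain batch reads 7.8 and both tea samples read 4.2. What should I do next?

Duplicate readings of 4.2 on a freshly calibrated meter are unlikely to be a measuring error. The plain batch matches the tap water, so the fat, emulsifier, salt and melting step are not acidifying anything. It does not clear the rinse before the tea batch, however, because the line is washed separately each time. Leftover acid remains possible, and both duplicates would share it.

But should a clean tea batch fall between 6.0 and 8.2? I took those limits from tap water and have never established that they suit this recipe. The extract is 0.2% of the margarine, all added to the 20% that is water, so it is at about 10 grams per litre in the phase I measure. Catechins are very weak acids and would hardly bring tap water to 4.2 by themselves. Yet they make up only a fifth of the powder. The other 8 grams per litre are unspecified and could include tea's own organic acids or added citric or ascorbic acid. Tap water has only a few millimoles of bicarbonate per litre, which even a modest share of that material could overwhelm.

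So 4.2 may be the normal value for a correctly made batch. If it is, discarding and cleaning would waste the product and give me 4.2 again. I lean towards the extract as the cause, but not firmly enough to serve the margarine to anyone, and I can separate the explanations with a beaker that has never touched the line.

I will clear the plain batch on pH and hold the tea batch. Then I will dissolve the same lot of extract at 1% in tap water with 0.5% salt, heat it to 80 °C, cool it and read it. If it comes out near 4.2, the recipe accounts for the result, and I will set a separate documented limit and judge the batch against that. If it reads well above 4.2, the acid is unexplained, and I will discard, clean and remake.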